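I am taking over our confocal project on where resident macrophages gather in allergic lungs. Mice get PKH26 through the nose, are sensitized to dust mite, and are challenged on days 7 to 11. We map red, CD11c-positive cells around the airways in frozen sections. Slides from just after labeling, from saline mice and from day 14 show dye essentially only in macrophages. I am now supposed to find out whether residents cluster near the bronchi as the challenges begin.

Those clean slides could miss dendritic cells that carry dye only during challenge, and they express CD11c too. Negative monocytes and granulocytes would not reassure me. I need sections from labeled, allergen-exposed mice on days 8 and 11, alongside labeled saline and undyed allergic controls. I will separate dendritic cells from macrophages with CD64 and MerTK before scoring red cells, then see whether clustering survives their exclusion. The timing is uncertain, so one negative day settles little. Interstitial macrophages may be labeled from the outset, so I will measure their baseline too.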